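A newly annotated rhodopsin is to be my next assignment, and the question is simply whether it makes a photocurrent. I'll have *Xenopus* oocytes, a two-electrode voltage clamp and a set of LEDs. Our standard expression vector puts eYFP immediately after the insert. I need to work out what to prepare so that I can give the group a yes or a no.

A yes from the standard vector would be easy to interpret, but a no wouldn't. The diatom pump FcR1 loses most or all of its oocyte current when eYFP, or even a short epitope, is attached directly to its C terminus. I can't assume that carries over to my protein, but I can test it.

First I'll look for reproducible light-dependent current from unmodified protein. That is only a baseline. Unmodified FcR1 manages a few nanoamperes at best, in some oocytes, and its close variant FcR2 gives nothing, although both pump comparably in an optimized construct. Poor delivery to the surface is the probable reason.

If my baseline is patchy or flat, I'll trim the native N terminus and add a leader. FcR1's trim is 27 residues, so I'll align the two proteins to choose mine. The leader is residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, followed by residues 1–10 of *Coccomyxa subellipsoidea* rhodopsin. The β-subunit fragment helps trimmed FcR1 reach the plasma membrane.

Next comes the tag. The Kir2.1 Golgi trafficking signal, placed before eYFP, restores FcR1's current. An ordinary linker might or might not do as well, so I'll copy the best-performing order: leader, trimmed rhodopsin, trafficking signal, eYFP, Kir2.1 ER export signal.

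The comparison matters most. I'll record untagged, directly tagged and Kir2.1-containing versions, all with the same leader, in a single batch alongside a known pump. Each oocyte gets 30 ng of cRNA and two to three days in 1 µM all-trans-retinal, which the current requires. FcR1 takes about 530 nm, but I'll try several LEDs for mine. The insert is helping if it reproducibly outperforms the direct fusion.

If the direct fusion gives enough current, I'll keep it. If it is the only failure, I'll switch to either of the others. If all three stay flat while the control works, I'll check surface expression or try another assay before telling the group no.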